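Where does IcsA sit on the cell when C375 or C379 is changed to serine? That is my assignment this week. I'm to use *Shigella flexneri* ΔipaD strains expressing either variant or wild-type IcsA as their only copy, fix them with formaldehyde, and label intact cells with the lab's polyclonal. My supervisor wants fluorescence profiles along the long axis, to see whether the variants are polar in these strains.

The ΔipaD background is the detail that counts. Type III secretion is permanently on in these cells, and the paired-cysteine mutants do stain there with polyclonal antibody.

In an otherwise wild-type strain I'd be wary. There, either substitution can leave fixed cells completely unlabelled by a serum that sees the protein perfectly well on a blot, even though it is exported. I'd need proteinase K on whole cells, plus a tag or shed passenger, before interpreting that. My strains don't present that difficulty, and I don't need to know why the deletion restores staining in order to use it.

The effort belongs in ordinary imaging practice. I'll collect all three cultures at the same growth stage, stain them in one batch, and keep exposures below saturation. After subtracting background, I'll trace each cell from pole to pole, scale by length and orient the brighter end first. The comparison will be with wild-type IcsA in the same background. I'll use the polyclonal as planned and report the profiles as localization in ΔipaD cells.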